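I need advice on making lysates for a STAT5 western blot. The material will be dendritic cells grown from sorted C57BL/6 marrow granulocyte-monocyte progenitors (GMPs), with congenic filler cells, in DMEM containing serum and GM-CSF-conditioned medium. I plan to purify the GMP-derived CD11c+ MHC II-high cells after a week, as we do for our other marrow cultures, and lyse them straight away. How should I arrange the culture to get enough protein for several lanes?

Move the lysis to about day 21. Under these conditions, dendritic cells from GMPs peak after the second week. The one-week schedule suits monocyte-dendritic cell progenitors, but it would give you little lysate from a perfectly productive GMP culture, and two extra days would not reach the peak.

Exchange half the medium for fresh GM-CSF medium every three to four days, even while dendritic cells are scarce. Day 21 is a practical choice rather than a proven optimum. On that day, sort the live dendritic cells bearing the GMP donor's congenic marker, count them and lyse.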